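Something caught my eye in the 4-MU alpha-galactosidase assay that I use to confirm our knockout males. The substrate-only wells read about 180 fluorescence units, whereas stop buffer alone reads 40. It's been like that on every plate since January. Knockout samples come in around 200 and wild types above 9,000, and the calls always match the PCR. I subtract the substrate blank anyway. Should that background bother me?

No, that background is normal. The substrate fluoresces slightly and usually carries a trace of free 4-MU, so it reads higher than stop buffer alone. Subtracting the substrate blank is the right correction.

After subtraction, your knockouts are about 20 units against more than 8,800 for wild types, or roughly 0.2% of normal. With that separation, a blank that has been steady since January and full agreement with PCR, you can carry on as you are. Those 20 units are probably within blank noise, so I wouldn't report them as residual activity.

Keep the substrate in frozen aliquots away from light, and incubate the blank alongside the samples. If it ever climbs well above its usual 180, make fresh substrate.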